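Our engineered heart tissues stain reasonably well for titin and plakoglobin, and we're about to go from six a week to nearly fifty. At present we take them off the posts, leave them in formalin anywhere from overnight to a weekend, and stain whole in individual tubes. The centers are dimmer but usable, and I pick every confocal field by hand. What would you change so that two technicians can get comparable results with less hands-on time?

I'd standardize fixation first, since overnight versus a weekend is probably your biggest source of variation, then move staining into plates and automate the imaging.

1. Fix on the posts to preserve length. Relax the tissues briefly in 30 mM BDM, then use 4% PFA for one hour at room temperature for tissues up to about 1 mm thick. Hold them in PBS with azide at 4°C, which frees you from the weekend schedule.
2. Stain in 24-well plates, moving whole post racks or mesh inserts between prefilled wells.
3. Block and permeabilize for two hours in 0.5% Triton and 5% serum. Rock in primary for 48 hours and secondary overnight at 4°C, with three hour-long washes after each. Use shared master mixes and reserve antibody lots.
4. Mount with spacers in a fixed layout. Have the microscope take an overview, then three to five stacks at preset positions away from the posts, at the same depth and settings.
5. Include a reference tissue in every run, and split experimental groups between technicians.

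Before switching, compare old and new protocols on six sibling tissues, with both technicians staining. Cut one across afterward. If DAPI is even but antibody fades centrally, extend incubation. If the cut face is uniform, the dimming is optical and glycerol or fructose clearing should help. If you need the cores quantified, cryosection several tissues per block instead.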